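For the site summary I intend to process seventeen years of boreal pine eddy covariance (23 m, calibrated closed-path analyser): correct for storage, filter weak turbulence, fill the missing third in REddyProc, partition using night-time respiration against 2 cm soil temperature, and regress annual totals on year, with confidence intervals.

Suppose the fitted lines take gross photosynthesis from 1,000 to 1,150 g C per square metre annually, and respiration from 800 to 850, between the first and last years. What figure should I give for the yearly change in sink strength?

Sink strength is photosynthesis minus respiration, so the fitted sink rises from 200 to 300 g C per square metre annually. The question is whether anything between forest and annual total could manufacture that gain.

Carbon dioxide leaving soil and foliage can pass the sensor, accumulate beneath it or drain sideways. The storage correction recovers the accumulation, and the turbulence filter removes most drainage periods. The intake tube then damps rapid fluctuations, which routine spectral correction restores. Steady residual losses would affect the sink's size much more than its trend. Even a 5% drift in flux scaling would contribute only roughly 10 to 15 g of the 100 g gain. Gap filling draws on nearby observations under similar weather, so it should carry real changes through.

The net flux is then partitioned. Soil temperature at 2 cm represents canopy respiration imperfectly, and night-time relationships may misstate daytime respiration. However, photosynthesis is calculated as net uptake plus estimated respiration, so any such error enters both terms equally and cancels on subtraction. It could change which process appears responsible, but cannot create the net trend.

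Seventeen annual totals span sixteen intervals, giving 100/16 = 6.25. The summary should report that the annual sink strengthened by about 6 g C per square metre each year (6.25 g C m⁻² yr⁻², negative if expressed as net ecosystem exchange). The confidence interval should come from regressing annual net totals directly, because the two components share errors.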